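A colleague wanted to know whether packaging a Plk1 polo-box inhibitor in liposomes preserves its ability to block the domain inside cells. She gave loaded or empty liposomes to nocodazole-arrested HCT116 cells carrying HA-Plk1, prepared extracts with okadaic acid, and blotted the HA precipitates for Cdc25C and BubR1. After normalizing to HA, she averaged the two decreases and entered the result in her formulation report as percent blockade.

That average may flatter the formulation. BubR1 and probably Cdc25C rely on Cdk1 for their docking phosphates, so they can share one error. Plk1 inhibition appears to weaken Cdk1 activity, and such partners can drop by a third or even over half without being displaced, despite her arrest and phosphatase inhibitor.

She should reblot for PBIP1/CENP-U, which Plk1 phosphorylates for its own docking. She should divide the background-corrected, shifted band by precipitated HA, then divide the loaded-liposome ratio by the empty-liposome ratio. One minus that value is apparent blockade.

She also needs a parallel bait mutated at an inhibitor contact, shown in vitro to resist the drug while still binding phosphopeptide. PBIP1 should stay on it, and any partner that leaves is reporting indirect or off-target effects. Because this bait can maintain priming itself, she must still inspect shifted PBIP1 in wild-type inputs and cut the dose or time if it weakens.

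Findings on this are few and inconsistent across groups, so she should check her original partners on the resistant bait too.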